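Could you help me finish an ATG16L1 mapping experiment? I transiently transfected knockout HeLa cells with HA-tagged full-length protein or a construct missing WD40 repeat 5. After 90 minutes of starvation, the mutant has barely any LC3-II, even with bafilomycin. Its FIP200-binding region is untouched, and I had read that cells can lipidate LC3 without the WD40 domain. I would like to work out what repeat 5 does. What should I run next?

Start by comparing your mutant with a whole-domain deletion. Removing any single repeat is expected to break the propeller and nearly eliminate lipidation, so your result cannot identify a job for repeat 5.

1. Establish stable, expression-matched lines for both deletions and full-length protein. Include the knockout, and verify full-length rescue against parental cells.
2. Starve for 0, 1, 3, 6 and 12 hours. Repeat with Torin1, adding 24 hours. Flux is loading-normalized LC3-II with bafilomycin minus LC3-II without it. Expect the domainless protein to respond hours late and yours to stay nearly inactive.
3. Test basal degradation with an 18-hour azidohomoalanine label, a two-hour chase and a reading 12 hours later. Compare untreated lines directly. Even the domainless line may retain as much label as the knockout.
4. Immunoprecipitate HA before and after induction, probing for FIP200, WIPI2 and ATG5. FIP200 binding can vanish despite an intact site. If ATG5 stays bound, suspect faulty recruitment.

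If the smaller deletion is worse, suspect interference from the remaining repeats. Other laboratories report little harm from domain removal, so measure that delay yourself.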